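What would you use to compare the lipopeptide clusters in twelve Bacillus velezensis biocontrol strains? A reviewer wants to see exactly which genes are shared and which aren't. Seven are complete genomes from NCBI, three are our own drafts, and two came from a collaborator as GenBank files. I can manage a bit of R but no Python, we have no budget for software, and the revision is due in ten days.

I'd use antiSMASH to find the clusters and clinker to compare them. Both are free and run in a browser, clinker through the CAGECAT server.

Run all twelve genomes through the same antiSMASH version as unannotated nucleotide FASTA, letting it call the genes so that differences in annotation don't look like gene loss. Convert the GenBank files too, because antiSMASH inherits any omissions. Prokka, for example, by default drops coding sequences that overlap a predicted RNA. Download the surfactin, fengycin and iturin or bacillomycin regions as GenBank files, and add the FZB42 clusters from MIBiG as references. Fengycin and the iturin family cluster are neighbours and often come out as one region.

Make one clinker figure per family. The default 30% identity cutoff will link paralogous synthetases, so raise it to about 70% for clarity. Then build a gene by strain table of percent identity to FZB42 and plot it with pheatmap in R, distinguishing intact, disrupted, absent and unresolved genes. That answers the reviewer most directly.

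Check every apparent absence with tblastn against the whole assembly. Repetitive NRPS genes often break in drafts, so score anything at a contig end as unresolved. Also check today that your collaborator's files include the nucleotide sequence.

This should take two or three days. If CAGECAT is slow, clinker installs with pip and needs no Python programming, or you can draw the maps in R with gggenes.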